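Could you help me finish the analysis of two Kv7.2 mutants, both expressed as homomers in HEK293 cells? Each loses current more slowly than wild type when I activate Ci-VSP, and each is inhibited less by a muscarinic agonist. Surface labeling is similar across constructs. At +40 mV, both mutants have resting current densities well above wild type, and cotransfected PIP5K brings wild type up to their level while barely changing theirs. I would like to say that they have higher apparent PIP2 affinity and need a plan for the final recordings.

Your reading is sound, and the usual depletion analysis will serve. Resistance to depletion can mislead when a mutant responds slowly yet is short of PIP2 at rest, which shows up as a small basal current that extra PIP2 restores. Your mutants carry large resting currents and gain little from PIP5K, so they already appear close to saturation. Amplitude and decay point the same way.

1. Record wild type and both mutants on the same days, with constant channel and VSP DNA amounts. Keep wild-type Kv7.2 homomers as the reference, and use the same temperature and ATP-containing pipette solution throughout.

2. Let the whole-cell current stabilize and compensate series resistance, which matters with currents as large as yours. Apply the same limits for leak and rundown to every construct.

3. Hold at −20 mV for 2 seconds to obtain a baseline, activate VSP at +100 mV for 10 seconds, and follow recovery at −20 mV for at least 30 seconds.

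4. Normalize each decay to the peak current at +100 mV and find the time taken to complete half of the decline. Half-times cope with sigmoidal traces better than single exponentials do. Flag any cell whose current is still falling steeply when the pulse ends, and tabulate recovery half-times alongside.

5. Bootstrap the differences in decay half-time, with cells as the observations. If the two mutants cannot be distinguished from each other, give them the same rank.

6. Express muscarinic inhibition as 100 × (1 − current in agonist / current before agonist), using one concentration and exposure time.

Then report that both mutants have higher apparent PIP2 affinity than wild type, showing the half-times, inhibition and existing densities together. Keep the word "apparent", because whole-cell currents reflect gating as well as binding and do not yield a dissociation constant.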